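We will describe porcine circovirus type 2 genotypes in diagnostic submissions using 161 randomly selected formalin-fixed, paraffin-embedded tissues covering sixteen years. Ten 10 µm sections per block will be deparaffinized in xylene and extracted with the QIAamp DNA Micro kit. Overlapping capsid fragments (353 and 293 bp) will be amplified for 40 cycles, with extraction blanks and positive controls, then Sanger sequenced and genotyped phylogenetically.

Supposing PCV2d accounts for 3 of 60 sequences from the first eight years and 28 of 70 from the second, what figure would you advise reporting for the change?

PCV2d makes up 5% of the earlier sequences and 40% of the later ones. Random selection, controls and phylogenetic typing support that comparison.

The point to weigh is that 31 of the 161 blocks gave no sequence, and DNA in older blocks is likely to be more degraded. To create this rise, however, failure would have to be strongly selective for genotype. Even if all 31 failures were early blocks, nearly all would need to be PCV2d to bring that period close to 40%. Formalin damage affects the genotypes essentially alike, and the same short fragments are used throughout, so degradation mainly costs precision. Occasional formalin-induced base changes are also unlikely to move a sequence between genotypes separated at many capsid positions.

I would report an **increase of 35 percentage points** (95% confidence interval roughly 21 to 47) in the PCV2d share of genotyped diagnostic submissions, from 5% (3/60) in the first eight years to 40% (28/70) in the second.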